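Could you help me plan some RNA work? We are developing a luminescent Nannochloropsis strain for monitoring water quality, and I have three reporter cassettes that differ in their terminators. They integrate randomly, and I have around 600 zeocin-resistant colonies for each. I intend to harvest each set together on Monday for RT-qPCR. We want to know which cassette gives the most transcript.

Hold off on harvesting until you know how many colonies glow. My caution comes from Chlamydomonas, where expressers make up anything from under 5% to about 80% of transformants, and terminators influence that share. When they are rare, bulk RNA can hide differences that luciferase picks up, probably because background swamps the diluted transcript. The evidence is sparse and labs disagree, so test this in your alga.

Start with 160 random colonies from every cassette. Correct each well's luminescence for the parent's signal, divide by chlorophyll fluorescence, and count the positives. If all three sets are mostly positive, your bulk harvest may be fine.

If positives are scarce, grow up the five brightest per cassette, confirm their activity, and combine equal cell numbers for DNase-treated RNA. Use independent transformations as replicates. Take transgene Cq minus reference Cq, subtract the same quantity for your baseline cassette, and compute 2^(−ΔΔCq).

Trust that ratio only if amplification clearly beats parental and no-reverse-transcriptase controls and RNA tracks light output. Present it as describing your best expressers, with each cassette's positive fraction and unselected pool luminescence alongside.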